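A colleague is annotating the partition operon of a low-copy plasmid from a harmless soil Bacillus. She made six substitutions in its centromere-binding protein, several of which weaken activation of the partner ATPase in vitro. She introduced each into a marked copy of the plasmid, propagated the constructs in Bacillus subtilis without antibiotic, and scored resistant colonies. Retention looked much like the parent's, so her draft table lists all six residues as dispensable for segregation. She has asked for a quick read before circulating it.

A plasmid that expresses partition genes beside its own centromere can remain stable even when the proteins are substantially impaired. Her counts therefore support "tolerated at the native locus", but they do not show that partition is unimpaired. A constitutive promoter would not settle the matter. She should add an assay in which the proteins come from another plasmid.

First, she needs a test plasmid that retains the centromere and lacks both partition genes and any killing system. Each version of the entire operon then goes on a compatible low-copy Bacillus vector.

Before comparing mutants, she should run wild type and empty vector, adjusting expression until wild type fully stabilizes the test plasmid. Native abundance is the wrong target, as it may leave too little separation between the controls.

She can then grow the strains with selection for the supply vector alone. If F is the fraction carrying the test plasmid, loss per generation over n generations is L = 1 − (Fₙ/F₀)^(1/n). Early samples matter, because at 5% loss that fraction halves in roughly fourteen generations.

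The revised table should give each mutant's L divided by wild type's, the partition-free ceiling and her native-locus rates. She should also plot loss against the biochemical deficit, meaning wild-type activity over mutant activity.

To assign any loss to poor ATPase activation, she must show comparable protein levels and copy numbers, with DNA binding, partner binding and self-association preserved. Imaging labelled plasmids offers separate evidence, since clustering gives fewer, brighter foci without a change in copy number.

Slight effects may grow to hundreds-fold, but support is limited to a few mini-F alleles, and both local protein loading and protein dose remain possible explanations. Comparing her biochemically weakest allele across the two layouts will test whether the amplification carries over. The new rates will rank alleles under sensitized conditions. They will neither predict natural loss nor reveal faults in autoregulation.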